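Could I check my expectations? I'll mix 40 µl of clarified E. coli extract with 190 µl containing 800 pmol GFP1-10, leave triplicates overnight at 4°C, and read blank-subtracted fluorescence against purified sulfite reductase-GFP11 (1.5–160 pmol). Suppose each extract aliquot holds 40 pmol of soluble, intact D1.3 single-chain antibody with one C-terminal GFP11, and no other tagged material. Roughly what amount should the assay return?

GFP1-10 is essentially dark until it binds the GFP11 strand and matures its chromophore, so each accessible tag yields one fluorescent molecule. That chromophore sits inside the same barrel whichever protein carries the tag, which makes its brightness largely independent of the carrier.

I do wonder whether sulfite reductase is a fair standard for an antibody fragment, since a carrier could bury the tag or slow its capture. But your antibody is soluble and intact, with the tag at a free end, so there is no particular reason to expect burial. You also have 800 pmol of detector in 230 µl, about 3.5 µM, which is a twentyfold excess over the sample and fivefold over the top standard. Overnight, that should bring both close to their endpoints, leaving little room for modest rate differences to matter. Your sample also falls comfortably within the standard curve.

So I would expect about 40 pmol per aliquot, give or take ordinary pipetting and calibration error. That corresponds to about 1 µM antibody in the extract.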